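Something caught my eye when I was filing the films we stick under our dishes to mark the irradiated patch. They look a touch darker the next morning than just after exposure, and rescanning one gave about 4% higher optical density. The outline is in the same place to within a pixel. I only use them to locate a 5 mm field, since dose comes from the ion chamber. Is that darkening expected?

Yes, that is expected for radiochromic film such as Gafchromic. Radiation starts a polymerisation reaction in the active layer, and it carries on after the beam stops. The colour develops quickly at first and has largely settled by about 24 hours, with only a slow creep afterwards. A rise of around 4% between an early scan and the next morning is quite ordinary.

It makes no difference to the way you use them. The polymer forms where the dose was deposited and doesn't diffuse across the film, so the patch darkens without moving, just as your matching outlines show. With dose coming from the ion chamber, there is nothing to correct or repeat, and you can scan whenever it is convenient.

Timing would only matter if you later wanted to read dose from the film, for example to estimate scatter just outside the 5 mm field. In that case, you would scan experimental and calibration films from the same lot after the same delay, usually 24 hours, and in the same orientation on the scanner.

For now, carry on filing them in envelopes away from light and heat.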